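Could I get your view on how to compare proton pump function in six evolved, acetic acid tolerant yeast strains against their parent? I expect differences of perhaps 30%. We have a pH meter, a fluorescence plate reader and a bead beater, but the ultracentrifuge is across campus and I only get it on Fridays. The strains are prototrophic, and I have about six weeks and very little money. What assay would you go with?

I'd measure glucose-induced acidification of the medium by whole cells with your pH meter. It costs almost nothing, needs no ultracentrifuge or markers, and should resolve a 30% difference with good replication.

Grow all seven strains to the same mid-log density, wash twice in water, and starve for one to two hours. Resuspend at about OD600 5 in 10 ml of 10 mM KCl, stir at 30 °C, and adjust to pH 5. Once the baseline is steady, add glucose to 2% and record every ten seconds for ten minutes. Convert the steepest early slope to proton flux by titrating a matching suspension with dilute HCl. Normalise to dry weight, since evolved strains often differ in cell size.

Use the first week to check repeatability with the parent, then run about six independent cultures per strain on separate days, randomising the order and including the parent each day. With 15% variation between cultures, that gives you a reasonable chance of detecting 30%. Compare cells grown with and without a moderate acetic acid dose, around 40 mM at pH 4.5, because the difference may only appear after adaptation. If throughput becomes limiting, bromocresol green lets you follow acidification in plates, provided your reader also measures absorbance.

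Acidification also depends on glycolysis, potassium uptake and organic acid release, so confirm the best two or three strains with a vanadate-sensitive ATPase assay in the last fortnight. Bead beat, clear the debris, and pellet membranes at about 20,000 g for 30 minutes in a refrigerated microfuge. Measure phosphate release at pH 6.5 with azide, nitrate and molybdate, in parallel wells with no further inhibitor, 400 µM vanadate or 40 µM oligomycin. Subtract the oligomycin-sensitive rate from the vanadate-sensitive rate, since vanadate also inhibits ABC transporters. Treat every culture identically with glucose just before lysis, because Pma1 deactivates within minutes without it. Skip the starvation step for these preps and assay the same day, as frozen storage can halve Pma1 activity in crude membranes, even with glycerol, and leave almost none after starvation. Save Fridays for making and assaying cleaner membranes if the background is too high.

Cytosolic pH recovery with pHluorin is better if your real question is how cells withstand an acid challenge, but transforming seven prototrophs with a dominant marker would eat into your six weeks.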